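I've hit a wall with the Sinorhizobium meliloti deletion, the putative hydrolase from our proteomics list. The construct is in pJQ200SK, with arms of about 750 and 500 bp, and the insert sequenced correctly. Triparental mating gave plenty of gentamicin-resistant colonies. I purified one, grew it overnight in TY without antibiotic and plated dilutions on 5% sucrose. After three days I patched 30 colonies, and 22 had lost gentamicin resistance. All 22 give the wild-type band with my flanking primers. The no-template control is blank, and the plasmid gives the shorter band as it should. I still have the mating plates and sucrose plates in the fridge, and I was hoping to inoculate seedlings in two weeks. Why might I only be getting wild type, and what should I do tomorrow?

My best bet is that relying on one integrant and one culture skewed the result. Your unequal arms alone shouldn't give 22 out of 22, but it's too early to call the gene essential. The likely causes, in order, are:

1. Your culture favoured reversion. Excision through the arm used for integration restores wild type, and one arm can recombine much better than its length suggests. An early excision can also fill the plate with siblings. Use independent integrants, ideally through the 500 bp arm.
2. The mutant grows slowly. Three days is about what wild type needs, so wait five to seven and pick small colonies too.
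3. The deletion is lethal on TY, either directly or through a neighbour. Check the reading frame, overlapping genes, downstream promoters and published Tn-seq data.

Tomorrow I would do this:

1. Return the sucrose plates to 30 °C for two to four days, then patch and screen about 50 more colonies, favouring latecomers. Pools of five save PCRs.
2. Streak eight to twelve integrants on gentamicin plus your selection against E. coli.
3. Map their crossovers, pairing a genomic primer outside one arm with a primer just across the deletion in the other. The side that gives a deletion-sized product is where the plasmid integrated.

Once they're purified, grow two of each type separately without antibiotic, and plate on both TY and minimal medium with sucrose. Normal-sized deletion colonies point to the first cause, while finding deletions only among small colonies points to the second.

If about 100 more colonies across both types are all wild type, repeat with the gene on a replicating plasmid carrying a different marker. Getting deletions only then is good evidence of essentiality, and I'd move to a depletion strain.

Two weeks is feasible if the old plates deliver, but tight with new integrants, so hold off germinating seeds until you have a positive PCR.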